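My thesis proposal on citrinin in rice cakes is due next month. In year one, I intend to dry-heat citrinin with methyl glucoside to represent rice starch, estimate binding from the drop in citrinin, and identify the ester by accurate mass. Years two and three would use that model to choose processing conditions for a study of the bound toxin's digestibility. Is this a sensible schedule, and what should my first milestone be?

Rebuild year one around starch, since the later chapters need detectable conjugates. Your glucoside will deepen citrinin loss while giving no more than traces of them, and loss cannot tell you how much is bound.

Dry-heat citrinin on starch and digest with α-amylase. In parallel, digest heated starch spiked equally at the last moment, to reveal anything formed during digestion. Search for citrinin plus sugar minus water and CO₂, as an ester-only search misses the main products. Make your first milestone finding m/z 369.154 and 531.207 predominantly in the co-heated digest.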